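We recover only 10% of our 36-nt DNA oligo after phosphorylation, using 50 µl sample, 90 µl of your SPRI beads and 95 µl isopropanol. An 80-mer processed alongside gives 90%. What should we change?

Most likely there is too little isopropanol to bind such a short oligo. Binding depends steeply on length, and your mix of about 40% isopropanol and 7.5% PEG captures the 80-mer but leaves most of a 36-mer in the supernatant. The 90% recovery of the longer oligo suggests that the beads and your handling are fine.

I would make these changes, in order of importance:

1. Raise the isopropanol to at least 51%, adding more beads to hold the PEG at 7.5%. For 50 µl of sample, use 163 µl of beads (in 20% PEG) and 222 µl of isopropanol. Measure carefully, since a few percentage points matter. The total is 435 µl, so use a low-bind 1.5 ml tube or a deep-well plate.
2. Mix thoroughly and bind for 10 to 15 minutes at room temperature. Allow at least 5 minutes on the magnet, since the larger volume clears more slowly.
3. Wash twice, briefly, with fresh 85% ethanol, keeping the tube on the magnet. Short oligos can dissolve in weaker washes that leave longer ones bound.
4. Dry only until the shine disappears, then resuspend fully in 20 to 30 µl of 10 mM Tris, pH 8, for 5 minutes.

Buffer and bead formulation can shift the cutoff, so first try 50 µl of spare oligo in kinase buffer with your current mix, at 51% and at 54.5% (234 µl of beads and 341 µl of isopropanol). Choose the lowest level that recovers well, because more alcohol also carries over more salt and ATP. Save the supernatants and washes, so that if recovery stays low you can precipitate them and see which holds the oligo.

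Compare equal fractions of input and eluate on a 15% TBE-urea gel with SYBR Gold, or use an ssDNA dye assay. ATP makes A260 readings misleading here.

If the beads still disappoint, use a Zymo Oligo Clean & Concentrator, or precipitate with glycogen, 0.1 volume of 3 M sodium acetate and three volumes of ethanol. If the next step is ligation, you can often skip cleanup and just inactivate T4 polynucleotide kinase at 65 °C for 20 minutes.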